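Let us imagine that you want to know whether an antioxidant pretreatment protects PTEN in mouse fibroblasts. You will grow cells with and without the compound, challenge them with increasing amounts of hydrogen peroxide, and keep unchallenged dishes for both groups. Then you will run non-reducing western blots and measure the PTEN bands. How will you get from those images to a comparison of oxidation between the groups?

The usual move is to divide the oxidized band by oxidized plus reduced, and its flaw is the assumption that you see both equally well. Take some purely illustrative arithmetic. Sixty molecules in a hundred are oxidized, but each gives a tenth of the normal signal. You get six over forty-six, or 13 percent.

Poor detection does happen with one rabbit monoclonal in rat aortic smooth muscle cells given S-nitrosocysteine, although the size of the error is not established. For fibroblasts and peroxide the question is open, so you must check.

Split every SDS lysate three ways, including the unchallenged ones. One part gets no reductant, one gets 20 mM DTT, and one gets 20 mM ascorbate. Shake them for 30 minutes at 25°C, then quench with non-reducing sample buffer containing 100 mM maleimide. Put equal loads on one gel and look at the whole lane. Normalize to total protein, never to the PTEN sum, because that sum is the very thing that may be shrinking.

Why ascorbate? It reduces S-nitrosothiols. In the rat cells DTT brings the reduced band back and ascorbate does not, which points to a disulfide. Before believing your own negative, try your ascorbate treatment on a known S-nitrosothiol. Remember too that with thiols unblocked at lysis, you cannot say the bond formed inside the cell. If you alkylate at lysis, clear the excess before reducing.

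Now for what matters most. Does DTT return every dose to the control level? If not, investigate protein loss, irreversible oxidation or incomplete reduction. If so, add up the bands in each no-reductant lane and compare them with the DTT partner. When they agree everywhere, keep the ratio. When they come up short, compare your groups by an index instead: one minus the challenged reduced band over its unchallenged control, both without reductant.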